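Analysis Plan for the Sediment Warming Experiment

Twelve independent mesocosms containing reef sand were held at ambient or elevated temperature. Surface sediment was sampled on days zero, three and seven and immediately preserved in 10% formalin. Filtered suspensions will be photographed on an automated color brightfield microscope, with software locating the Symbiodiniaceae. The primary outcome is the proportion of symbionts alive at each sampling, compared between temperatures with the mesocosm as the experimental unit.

The natural first choice, classifying cells by smooth outlines, would probably pass some dead cells as living. We will instead photograph aliquots after exactly five minutes in 0.16% trypan blue, which Symbiodiniaceae fixed alive in 10% formalin are reported to exclude. Software will find cells by shape and score them by color, with brown/(brown + blue) as the outcome. Given the limited validation, fixed healthy and heat-killed cells, stored like the samples, will set the color threshold, and known mixtures will test it. We will substitute intactness only if these controls prove indistinguishable.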